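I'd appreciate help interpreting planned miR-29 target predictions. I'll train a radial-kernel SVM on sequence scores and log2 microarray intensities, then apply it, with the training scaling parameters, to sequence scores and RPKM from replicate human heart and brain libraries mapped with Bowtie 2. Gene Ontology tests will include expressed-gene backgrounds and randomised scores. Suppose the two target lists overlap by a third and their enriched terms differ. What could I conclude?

The tempting reading is that miR-29 regulates different processes in heart and brain.

However, your scaling was learned from log2 intensities, roughly 4 to 16, whereas unlogged RPKM runs from zero into the thousands. Abundant transcripts will land far outside the training data, where the radial kernel approaches zero and the SVM returns essentially its intercept, regardless of sequence. The lists would largely reflect which genes fall within an arbitrary expression window in each tissue. Your backgrounds and randomised scores cannot repair that.

Log-transform RPKM with a pseudocount and match it to the training distribution, or retrain on ranks. Until then, neither the overlap nor the terms support tissue-specific targeting.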